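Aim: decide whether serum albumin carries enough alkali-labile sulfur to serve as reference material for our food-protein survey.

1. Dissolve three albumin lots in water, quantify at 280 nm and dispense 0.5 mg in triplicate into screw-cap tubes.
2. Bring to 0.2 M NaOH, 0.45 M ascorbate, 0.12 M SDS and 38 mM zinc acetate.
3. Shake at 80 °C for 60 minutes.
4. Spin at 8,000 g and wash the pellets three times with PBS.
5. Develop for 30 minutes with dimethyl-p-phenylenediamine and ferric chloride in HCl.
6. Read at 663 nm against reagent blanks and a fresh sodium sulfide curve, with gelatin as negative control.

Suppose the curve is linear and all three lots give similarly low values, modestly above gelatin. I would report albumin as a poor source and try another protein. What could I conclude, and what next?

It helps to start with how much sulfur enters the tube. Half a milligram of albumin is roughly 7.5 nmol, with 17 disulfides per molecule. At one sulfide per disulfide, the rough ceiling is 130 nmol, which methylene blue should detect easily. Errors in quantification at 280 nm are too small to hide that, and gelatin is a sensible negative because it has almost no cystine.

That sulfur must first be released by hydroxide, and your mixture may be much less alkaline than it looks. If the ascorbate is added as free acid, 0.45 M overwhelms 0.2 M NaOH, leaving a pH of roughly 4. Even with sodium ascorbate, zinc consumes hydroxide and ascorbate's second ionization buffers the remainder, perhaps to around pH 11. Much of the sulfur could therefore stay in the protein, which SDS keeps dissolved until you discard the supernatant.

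Is ascorbate doing anything useful under these conditions, then? The pH estimates make it a suspect, but its actual effect is something only measurement reveals, and the findings so far rest on few data. In the mild version at 37 °C, it is dispensable as a reductant and does no evident harm. At 0.45 M in 0.2 M NaOH at 80 °C, it sharply lowers the yield from albumin, whereas hot alkali without it releases roughly one sulfide per disulfide. Whether buffering or something else causes the loss is not established, so extra base is an uncertain remedy.

Your digest matches the suppressing conditions, and all three lots would suffer equally. You could conclude only that this mixture recovers little sulfide. Keep albumin and repeat without ascorbate, using 0.2 M NaOH, 0.12 M SDS and 38 mM zinc acetate at 80 °C for 60 minutes. Run the original recipe alongside to reveal the suppression, and base your decision on the ascorbate-free tubes.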